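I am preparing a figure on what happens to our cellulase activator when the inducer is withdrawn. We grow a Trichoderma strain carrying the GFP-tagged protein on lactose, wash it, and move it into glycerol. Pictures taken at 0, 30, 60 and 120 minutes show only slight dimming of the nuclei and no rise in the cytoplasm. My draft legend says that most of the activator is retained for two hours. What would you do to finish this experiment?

Add a time-matched anti-GFP Western blot before keeping that legend. The activator could be disappearing while its tougher GFP tag remains fluorescent. Released GFP appears to escape Trichoderma reesei nuclei poorly, so dark cytoplasm does not settle the matter.

1. Repeat the transfer, freezing biomass immediately after each image. Prepare cold extracts with protease inhibitors.
2. Blot about 20 µg per lane, preserving the region from the fusion down to 27 kDa, where free GFP runs.
3. Include the untagged parent, a light load of GFP-only extract, and a stable fusion to monitor degradation during handling.
4. Measure unsaturated bands. Plot full-length signal corrected for loading, and its share of all GFP-specific signal in the lane.

A consistently high share supports using your images. If the share shrinks, base abundance on the full-length band, and blot nuclear fractions to establish nuclear retention.

The size of this bias is unknown and depends on the fusion. For now, the legend should say that fluorescence persisted, while intact activator was unmeasured and could have declined.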